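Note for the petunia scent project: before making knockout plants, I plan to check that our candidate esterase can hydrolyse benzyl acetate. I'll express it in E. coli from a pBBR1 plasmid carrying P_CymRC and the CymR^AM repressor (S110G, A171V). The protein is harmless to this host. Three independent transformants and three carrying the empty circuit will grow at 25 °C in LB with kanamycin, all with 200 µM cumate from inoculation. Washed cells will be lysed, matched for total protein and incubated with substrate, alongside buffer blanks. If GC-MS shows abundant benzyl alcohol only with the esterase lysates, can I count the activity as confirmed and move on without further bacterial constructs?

The most obvious alternative source of benzyl alcohol is E. coli itself, which has esterases that can act on small acetate esters. Your empty-circuit lysates contain those enzymes at matched total protein, so they measure that background directly, while the buffer blanks cover spontaneous hydrolysis and alcohol contaminating the substrate. Selection with kanamycin also avoids chloramphenicol acetyltransferase, which can act on aromatic alcohols and their esters.

The expression system raises the question of leakiness or incomplete induction. CymR^AM is a cumate-responsive repressor, and 200 µM is a reasonable inducing concentration. Leakiness would matter if uninduced cells were your negative control, but yours lack the gene altogether. Induction from inoculation could select against a toxic protein, but yours is harmless to the host. Poor expression or folding could explain a negative result, but would not explain abundant product.

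Cumate is itself aromatic, so carryover deserves a moment's thought. It is present in both sets of cultures, is largely removed by washing, and bears an isopropyl group that makes it and its simple derivatives readily distinguishable from benzyl alcohol by GC-MS. A chance host mutation is equally unconvincing across three independent transformants. In principle, the foreign protein could induce a host esterase, but a harmless protein generating abundant activity that way, when controls show essentially none, is far less plausible than an esterase hydrolysing an ester. A catalytically dead construct would therefore be very unlikely to change your decision.

Whether the enzyme meets benzyl acetate in petals and affects scent is a separate question, and the knockout plants are the way to answer it. If you see the pattern you describe, the risk of having misassigned the activity is very small. You can count it as confirmed in vitro and move on without further bacterial constructs.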